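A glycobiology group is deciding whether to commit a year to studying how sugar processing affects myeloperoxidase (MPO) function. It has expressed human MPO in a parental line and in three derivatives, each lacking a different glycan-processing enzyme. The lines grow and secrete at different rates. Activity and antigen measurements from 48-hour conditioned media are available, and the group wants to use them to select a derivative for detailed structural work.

Repeat the conditioning with catalase in the medium before selecting any derivative. The reason follows from what accumulates in the dish.

Suppose that MPO is secreted at a steady rate r and is irreversibly inactivated with rate constant k by hydrogen peroxide from cells and light-exposed medium. The ELISA sees damaged and intact protein alike, so total enzyme is T = rt. Intact enzyme follows dA/dt = r − kA, giving A/T = (1 − exp(−kt))/(kt). In this simplified model, measured specific activity is the intrinsic value multiplied by that fraction. A knockout that merely alters peroxide exposure can thus imitate a structural defect.

The main task is to make k negligible throughout culture. Use complete medium protected from light, and titrate catalase from approximately 0.5 µM until one concentration gives plateau specific activity in all four lines. The optimum is unknown and experience is limited to a few lines, so include cultures lacking catalase, as well as catalase-treated untransfected cells for background.

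Next, limit t by exchanging the catalase medium every 24 hours. Assay the harvests individually or combine them identically. Maintain protection at collection with 50 nM catalase and 1 mM PMSF, pellet debris, and store at −80°C.

If T is too small, dilute about 7 mL twofold with pH 7.3 buffer plus catalase and adsorb it onto 50 µL of SP-Sepharose. Wash at 200 mM NaCl, release at 1 M, and dialyze.

Measuring A requires peroxide, so catalase must now go, along with interfering serum. Bind MPO to high-binding plates coated with 2 µg/mL polyclonal antibody, wash, and incubate with TMB for 30–45 minutes. Obtain T from separate ELISA wells, since development can destroy antigen. Use a single purified MPO standard, spanning about 4–250 ng/mL for activity and 0.5–30 ng/mL for ELISA.

Finally, compute 100 × active / total, checking that the protected parent approaches 100%. A derivative merits structural work on these grounds only if it still differs at saturating catalase.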